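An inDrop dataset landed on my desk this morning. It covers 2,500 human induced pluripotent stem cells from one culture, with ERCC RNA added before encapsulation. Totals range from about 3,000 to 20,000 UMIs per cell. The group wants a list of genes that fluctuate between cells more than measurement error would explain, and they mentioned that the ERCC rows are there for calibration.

What catches my eye is that those ERCCs were counted by UMI in droplets. In that setting they can be considerably noisier than cellular transcripts, which show almost pure Poisson sampling noise at a given depth. Calibrating on them could bury real hits, particularly abundant ones. A curve through the raw human counts would swallow both biology and that wide depth range.

So the ERCCs go first, before I compute cell totals N_i. For each gene's counts k_i, I need M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1), with n = 2,500 and no log transform. Technical noise is simply V = M. Repeated Poisson(N_i × M) draws will give me null V/M ratios for a false discovery cutoff. Abundant hits should also beat about 1 + 0.01 times their mean count.

Findings elsewhere are inconsistent, so I must confirm that scarce transcripts track V = M on log axes. I will leave the line alone if ERCCs or abundant genes rise above it. My report will give effect sizes and note that variable lysis could contribute.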